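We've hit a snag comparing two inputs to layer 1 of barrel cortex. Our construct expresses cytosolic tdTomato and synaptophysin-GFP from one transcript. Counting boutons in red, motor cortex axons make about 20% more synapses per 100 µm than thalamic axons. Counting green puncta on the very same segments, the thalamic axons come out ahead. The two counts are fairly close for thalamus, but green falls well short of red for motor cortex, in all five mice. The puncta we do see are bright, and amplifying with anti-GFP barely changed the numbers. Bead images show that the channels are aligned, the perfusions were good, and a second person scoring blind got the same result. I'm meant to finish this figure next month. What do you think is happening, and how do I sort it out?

Most likely, the red count is overestimating synapses on the motor cortex axons. A cytosolic fill shows anything that widens the axon, including mitochondria, hollow thickenings, bends and branch points. It also misses synapses between swellings, so similar thalamic totals could hide both errors. The share of swellings that are synaptic may differ between pathways, but this is uncertain and may depend on method, so check both inputs. Green is probably closer to the truth, although it marks vesicle clusters and doesn't prove that there is a synapse.

The other real possibility is that motor axons have small synapses that the reporter labels poorly. Bright puncta and the lack of change with anti-GFP make simple dimness unlikely, but amplification can't reveal protein that never reached the bouton. Your checks have already dealt with alignment, fixation and scoring consistency.

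To decide, stain spare sections for endogenous Bassoon in far-red, adding Homer1 if you have a fourth channel or using adjacent sections if not. Image near the section surface with a 63x oil objective and 0.2 µm steps, ideally with Airyscan or similar. For each pathway, score red-only swellings, green-positive boutons and plain shaft, aiming for about 50 of each per mouse. Include any green puncta between swellings. Layer 1 is crowded, so require Bassoon to lie inside the axon in 3D, and rotate that channel 90 degrees to estimate chance. This should take about two weeks.

If red-only swellings score at chance while green boutons carry the markers, use the green counts. If they have Bassoon and a Homer1 partner about as often as green boutons do, the reporter is missing synapses, and you should count by the endogenous markers. For a mixture, correct each class by its validated fraction, separately for each pathway. In each case, add any missed shaft synapses per length. While the staining runs, check in your existing images whether red-only swellings are smaller or sit at bends, but don't rely on a stricter size cutoff, since even large swellings can lack a synapse.

For the figure, show both measures paired by mouse, labelled as varicosities and synaptophysin-GFP puncta per 100 µm. That stands even if the staining is inconclusive, provided you leave open which input makes more synapses per length.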